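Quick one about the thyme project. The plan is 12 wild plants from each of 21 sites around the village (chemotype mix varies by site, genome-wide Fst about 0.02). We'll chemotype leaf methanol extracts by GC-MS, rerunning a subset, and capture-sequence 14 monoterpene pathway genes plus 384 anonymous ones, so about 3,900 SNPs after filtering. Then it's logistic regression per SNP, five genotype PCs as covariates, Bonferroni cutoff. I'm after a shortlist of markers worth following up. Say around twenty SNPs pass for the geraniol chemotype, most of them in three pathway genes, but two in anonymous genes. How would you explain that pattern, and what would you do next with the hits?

I start with what the test responds to: any allele that travels with geraniol-rich leaves, whether through causation, linkage or shared ancestry. Chemotypes vary by site, so five PCs could leave some ancestry uncorrected. But Fst is only 0.02, and reaching a cutoff near 0.000013 takes a strong association. If ancestry were all there was, I'd expect hits scattered mainly among the anonymous genes, which make up 96% of those captured. Concentration in three of 14 pathway genes argues strongly against that, although a locally selected gene could still track geraniol through geography.

Could the sequencing mimic a SNP? Terpene synthases come in similar copies, so reads from a paralogue can pile onto one reference gene. That could misplace a hit, but a variant tracking copy presence would still be a useful marker.

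My reading is therefore real association at or near the pathway genes, with the twenty SNPs representing a few linked signals, possibly one gene cluster. The two anonymous hits could be linked to those loci, or less probably be independent modifiers or false positives.

I'd go ahead with the shortlist. I'd measure linkage disequilibrium among the hits, condition on the strongest SNP, and see which others survive, especially the anonymous pair. I'd also check that effects hold within mixed-chemotype sites, and inspect depth and excess heterozygosity for collapsed copies. Then I'd genotype one or two markers per independent signal in new plants or crosses, before spending effort on expression or enzyme assays.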